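Dear student,

A rule designed to keep out impostors also keeps out real cases that resemble them. When researchers sort the outer layer of larval zebrafish hearts, they usually discard cells bearing a muscle signal. Some authentic outer cells on the ventricle carry it faintly, though nobody knows why, so the sample looks pure while underrepresenting that chamber.

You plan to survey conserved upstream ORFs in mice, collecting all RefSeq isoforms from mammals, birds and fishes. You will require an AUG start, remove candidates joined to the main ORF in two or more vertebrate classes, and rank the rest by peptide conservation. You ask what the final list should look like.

Your removal step also treats a suspicious trait as proof, so any real cases bearing it will disappear together. Fusion is your muscle signal, and regulators with fused isoforms are your ventricular cells, although only the logic is shared. I would expect a tidy list, and suspect an incomplete one.

In plants, a proven regulator can appear fused in about one homologous transcript in four, across remote lineages. A cutoff of 0.3 keeps the known plant families, but vertebrates need their own calibration. Run established vertebrate regulators through your search, calculate the fused share wherever you have ten or more transcripts, and replace your rule with a threshold that retains them. Regard candidates just underneath as unsettled, and compare their native and frameshifted leaders in a reporter.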